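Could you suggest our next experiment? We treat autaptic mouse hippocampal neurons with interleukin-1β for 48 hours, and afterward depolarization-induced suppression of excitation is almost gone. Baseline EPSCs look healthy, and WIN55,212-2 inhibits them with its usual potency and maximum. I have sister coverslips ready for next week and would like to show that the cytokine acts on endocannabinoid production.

Spend those coverslips on the receptor first. WIN is so efficacious that even its EC50 can stay normal when CB1 barely responds to endocannabinoids, probably because of receptor reserve.

The decisive experiment is a pair of curves in treated and control cells. Apply 2-AG at about 0.1–10 µM, which bypasses production, and THC at about 0.01–1 µM, which as a partial agonist needs most of the receptors. Stimulate at 0.1 Hz, since faster rates weaken THC's effect. Calculate inhibition as 100 × (1 − drug amplitude/baseline amplitude), fit logistic curves, and compare EC50 values and maxima.

If both drugs work less well, CB1 signaling is impaired, although that does not establish fewer receptors. Repeat a submaximal 2-AG concentration in 1 µM JZL184 to see whether the deficit survives blocking its breakdown. If all three agonists work normally, your production hypothesis gains support.

The evidence for this dissociation is limited, and labs disagree, so check it in your cultures by repeating WIN at the same stimulation rate.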